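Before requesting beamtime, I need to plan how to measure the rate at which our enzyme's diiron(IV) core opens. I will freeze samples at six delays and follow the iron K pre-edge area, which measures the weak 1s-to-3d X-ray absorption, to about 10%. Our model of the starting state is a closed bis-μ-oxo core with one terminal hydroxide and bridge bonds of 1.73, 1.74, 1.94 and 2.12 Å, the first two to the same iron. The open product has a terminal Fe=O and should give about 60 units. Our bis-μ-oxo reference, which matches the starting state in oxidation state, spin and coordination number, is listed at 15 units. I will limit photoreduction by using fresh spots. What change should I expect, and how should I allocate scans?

Taking the reference at face value gives a rise from 15 to 60 units. With 10% errors, that 45-unit change is about seven times its uncertainty, and six equally scanned delays would suffice. The question is whether 15 describes this starting state.

Oxidation state, spin and coordination number are matched, so none explains a discrepancy, and fresh spots address photoreduction. Pre-edge area, however, comes mainly from 4p mixing into 3d orbitals, which grows steeply with short bonds lacking an equivalent opposite partner. Ordinary bis-μ-oxo cores have fairly even bridges near 1.8 Å. Here one iron holds both oxygens at 1.73 and 1.74 Å, while its partner holds them weakly. Those short bonds are roughly perpendicular, so their contributions cannot cancel as a trans pair would.

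A terminal Fe(IV)=O bond is typically about 1.63 Å. If intensity roughly halves per additional 0.1 Å, a crude assumption, each short bridge supplies half a terminal oxo's contribution, and together they rival it. The other iron is also distorted, with long bridges and presumably the shorter hydroxide bond. Averaging over both irons does not restore the contrast, because the product is averaged too. Opening may therefore mostly redistribute intensity already present.

A starting area around 45, plausibly 35 to 60, is more credible than 15 if the model is right. The resulting 15-unit rise carries an uncertainty of about 7.5, and neighbouring delays would differ by only about three units. That cannot define a rate. Halving the error takes four times as many scans, and helps only if background subtraction is not limiting. By comparison, opening should move the iron separation from about 2.8 Å to 3.3 Å or more, removing a distinct short-distance EXAFS contribution.

The request should assume a small rise, possibly unresolvable. Reduced contrast is likely, although its size is uncertain. Spend roughly the first half of the scans on the actual starting state and fully opened product, extending through the EXAFS range. Concentrate the remainder on delays near the expected half-life, following loss of the short iron–iron distance unless the measured pre-edges differ by about 30 units or more.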